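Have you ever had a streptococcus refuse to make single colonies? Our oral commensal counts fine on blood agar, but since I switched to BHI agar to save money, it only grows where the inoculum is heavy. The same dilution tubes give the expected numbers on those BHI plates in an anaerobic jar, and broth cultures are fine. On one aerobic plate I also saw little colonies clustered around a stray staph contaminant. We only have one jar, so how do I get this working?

This looks like peroxide toxicity. Streptococci lack catalase, so isolated cells succumb to peroxide from the agar and their own metabolism. Blood and your staph contaminant both supply catalase, while the jar prevents peroxide forming.

1. Try BHI with 0.1% sodium pyruvate, a cheap peroxide scavenger, added filter-sterilised at about 50 °C.
2. For existing plates, spread roughly 1,000 units of filter-sterilised catalase on each just before use. Rescue confirms the cause.
3. Autoclave for only 15 minutes, pour promptly and store plates in the dark, since heat and light generate peroxide.

Before switching, compare one dilution series against blood agar. If counts remain low, try 0.5% pyruvate or a candle jar made from any airtight glass container, as many oral streptococci also prefer extra CO2.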